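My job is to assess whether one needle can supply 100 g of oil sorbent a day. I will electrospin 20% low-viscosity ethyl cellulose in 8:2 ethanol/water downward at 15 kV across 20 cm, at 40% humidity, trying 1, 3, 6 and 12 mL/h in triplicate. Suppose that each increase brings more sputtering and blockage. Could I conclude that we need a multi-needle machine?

That would be a claim about every feed rate, resting on a series that ends while things are getting worse. Replicates would make the decline convincing without telling me whether it continues. Where several processes compete, pushing a control further can put a different one in charge, so a bad stretch may have good conditions on both sides.

My series could be just the descent into such a stretch. Slow feeding lets the tip dry, whereas a much faster stream probably carries solution away before it can set. Stopping at 12 mL/h, I could understate the needle's capacity about a hundredfold and recommend a needless purchase.

I could not deduce where recovery comes, but for this recipe it is known. At 100–150 mL/h the cone withdraws into the needle and the jet steadies. The product is porous, bead-free microfiber, more uniform than at 1 mL/h, and the top rate gives about 25 g/h. That would meet our target in roughly four hours.

So I could conclude only that the rates around 10 mL/h are poor. Before recommending equipment, I will add 30, 60, 100 and 150 mL/h in the hood, collect for ten minutes each, vacuum-dry and weigh, and check for separate fibers by electron microscopy.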